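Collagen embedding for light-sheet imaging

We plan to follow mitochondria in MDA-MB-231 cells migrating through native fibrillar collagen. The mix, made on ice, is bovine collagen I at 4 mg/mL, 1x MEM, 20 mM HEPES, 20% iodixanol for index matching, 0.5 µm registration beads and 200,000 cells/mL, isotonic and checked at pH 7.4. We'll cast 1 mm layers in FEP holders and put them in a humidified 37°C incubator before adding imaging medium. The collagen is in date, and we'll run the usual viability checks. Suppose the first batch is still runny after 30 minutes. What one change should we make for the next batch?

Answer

Runny collagen usually points to pH, concentration or temperature, but your recipe leaves little room for those. It is isotonic and buffered at a measured 7.4, 4 mg/mL is ample, and a 1 mm layer warms within minutes even in FEP. The cells are too sparse to digest the matrix in half an hour, and beads at registration density shouldn't obstruct assembly.

Time is a more serious candidate. Bovine collagen is often pepsin-extracted, and without its telopeptides it nucleates slowly, sometimes needing an hour or more to set fully. Still, at this concentration and thickness I'd expect some clouding and thickening by 30 minutes. Slow collagen may contribute, but it would also be especially vulnerable to anything else that delays nucleation.

That brings me to the iodixanol. It is easy to regard as inert because cells tolerate it, but viability says nothing about fibril formation. At 20% you have roughly 130 mM of a bulky molecule carrying nine hydroxyls and several amides. Collagen assembles through weak, water-mediated contacts between helices, which sugars and polyols can disrupt, so there is a real risk that iodixanol does likewise. Even if the mix eventually set, its fibrils could differ from the native network you want the cells to migrate through.

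Fortunately, index matching is only needed when you image. Iodixanol is tiny compared with the pores of a collagen gel and should diffuse through a millimetre in a few hours, while assembled fibrils should tolerate it much better than nucleating ones.

So for the next batch, move the iodixanol to after gelation. Replace its volume with isotonic buffer, let the collagen set, then equilibrate for several hours in a generous excess of imaging medium containing 20% iodixanol. I think it is the likeliest culprit, though I'm only moderately sure given how slow bovine preparations can be. Meanwhile, leave the first batch at 37°C for another hour, which will show at no cost whether assembly was delayed or blocked.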